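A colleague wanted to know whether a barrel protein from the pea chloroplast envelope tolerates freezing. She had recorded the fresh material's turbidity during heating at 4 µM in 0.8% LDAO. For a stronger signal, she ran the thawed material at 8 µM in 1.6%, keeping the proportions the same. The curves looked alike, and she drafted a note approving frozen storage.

Rerun the thawed protein at 4 µM in 0.8% LDAO, using the original heating rate. Equal proportions do not make scans comparable. Doubling both ingredients can lift the midpoint, apparently because detergent's protection outweighs the extra protein even with micelles to spare, and that lift could hide freezing damage. Evidence for the effect is narrow, so test it on fresh material: vary protein fivefold at constant detergent, and separately vary both eightfold at constant ratio. Plot both sets of midpoints, since they can slope in opposite directions.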